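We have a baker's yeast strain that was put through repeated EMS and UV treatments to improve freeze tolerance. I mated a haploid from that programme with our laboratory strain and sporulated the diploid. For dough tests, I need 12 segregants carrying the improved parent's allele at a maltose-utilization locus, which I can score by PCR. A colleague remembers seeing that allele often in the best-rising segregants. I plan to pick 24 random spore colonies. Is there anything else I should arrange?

Picking 24 could leave you well short, because it assumes that half the survivors carry your allele. Repeated mutagenesis can leave rearrangements and harmful mutations that kill spores and deplete linked alleles. Your colleague's observation does not settle this, since an allele can be enriched among good performers while remaining uncommon overall.

1. Genotype 50–100 confirmed haploid segregants from this diploid, without selecting for dough performance. Take every colony on the plates used, including small ones. Calculate the carrier fraction, p, and its binomial interval.
2. Expect to need 12/p segregants. For about 95% assurance, choose the smallest n with np − 1.645√(np(1−p)) ≥ 11.5. A fraction of 0.5 would require 33, whereas 0.2 would require 89.
3. Repeat with the lower confidence limit, and divide by the share of picks that establish. Pilot carriers count toward your target.
4. Keep spare spores, and compare the final fraction with your estimate.

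Your cross may prove to be 1:1 or skewed either way. Only its own unselected progeny can tell you.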